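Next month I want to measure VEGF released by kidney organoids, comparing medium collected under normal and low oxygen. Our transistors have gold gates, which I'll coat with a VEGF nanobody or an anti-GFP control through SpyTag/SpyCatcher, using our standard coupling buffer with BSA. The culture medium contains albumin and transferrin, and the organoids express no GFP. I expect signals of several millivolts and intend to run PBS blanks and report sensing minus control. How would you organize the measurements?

Test whether your control gates shift after protein exposure, and try overnight lysozyme conditioning as the first remedy. Nontarget proteins raise the potential of this anti-GFP surface even with BSA in the coupling buffer, and even though they seem to rinse away. Your PBS blanks would miss that. If VEGF lowers the sensing potential, subtracting a rise found only on the control would look like extra secretion.

Lysozyme suppresses the shift with viral proteins in buffer, but its benefit for VEGF gates in culture medium has yet to be established, so let a pilot choose the preparation.

1. Couple one batch of gates, then rinse with coupling buffer and 1× PBS.
2. Test some controls fresh. Hold the others overnight at 4 °C, half in 1× PBS and half in 1× PBS containing 10 nM lysozyme.
3. Read each group after repeated blanks, then after exposure to VEGF-free medium and rinsing.
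4. Skip conditioning if fresh controls remain within blank variation. Choose PBS if both soaks remove the shift, and lysozyme if it alone does. If neither works or the blanks drift, look into layer stability and screen other blockers. If you can't spare gates for a pilot, choose lysozyme.
5. Give sensing gates the same treatment. Confirm that they respond to medium spiked with VEGF and show little response to unspiked medium.

For each measurement, wash with 1× PBS, allow 15 minutes in a 1× PBS blank, then wash and read the baseline in 0.001× PBS. Apply the medium at physiological ionic strength for 15 minutes at room temperature, mixing at 5-minute intervals. Wash and read once more in 0.001× PBS.

Plot sensing and control gates separately, and place your detection threshold three standard deviations past the control mean. Then subtract, calibrate against spiked medium, and compare the two oxygen conditions.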